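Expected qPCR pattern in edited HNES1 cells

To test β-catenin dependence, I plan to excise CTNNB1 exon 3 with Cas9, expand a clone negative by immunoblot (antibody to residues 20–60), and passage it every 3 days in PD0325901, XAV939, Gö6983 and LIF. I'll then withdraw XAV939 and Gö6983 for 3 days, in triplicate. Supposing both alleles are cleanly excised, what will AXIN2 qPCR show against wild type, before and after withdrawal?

If the clone were a β-catenin null, AXIN2 would be low in both lines under XAV939, then rise after withdrawal only in wild type, to the extent that the cells supply their own Wnt.

But does a blank blot mean the protein is gone? Exon 3 is 228 nucleotides long, so joining exon 2 to exon 4 preserves the reading frame and removes roughly residues 5–80. That takes out your entire epitope, along with Ser33, Ser37, Thr41 and Ser45, whose phosphorylation marks β-catenin for destruction. The armadillo repeats and C-terminal activation domain remain. Clean excision therefore produces a stabilised, transcriptionally active protein that your antibody cannot see. XAV939 works by stabilising AXIN and promoting that same destruction route, so it should do little to restrain this protein.

A C-terminal antibody should reveal a band roughly 8 kDa smaller than normal. For a true null, introduce frameshifts in an early armadillo-repeat exon and confirm protein loss with that antibody.

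The planned clone is a gain-of-function mutant, and it may differentiate during expansion. Expect its AXIN2 to be well above wild type before withdrawal and to remain high afterwards, with little direct response to losing XAV939. Wild type should start low and may rise, narrowing the gap. Persistent AXIN2 in the clone would reflect constitutive β-catenin activity and could not show that β-catenin is dispensable.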